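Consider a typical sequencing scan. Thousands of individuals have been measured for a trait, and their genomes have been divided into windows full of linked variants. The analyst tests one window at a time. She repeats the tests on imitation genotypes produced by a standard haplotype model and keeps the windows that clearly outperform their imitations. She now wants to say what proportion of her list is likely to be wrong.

The words a specialist catches are "one window at a time." Such marginal tests credit a window with the effects of its correlated neighbors. The imitations, which we call knockoffs, are fair competitors only if they inherit equal credit.

Knockoffs from a hidden Markov haplotype model can fall short here, probably because they lose some correlation. Even at the recommended 50 states, the false discovery rate can overshoot, and discarding rare variants does not cure it. This does not establish failure with joint scores such as lasso coefficients. What we validate is always a generator together with a score.

For her score, she should prefer sequential regression. She clusters tightly linked variants, fits each dosage in turn from correlated neighbors outside its cluster and any knockoffs they already have, and adds permuted residuals to the fit.

Then she simulates hundreds of realistic traits on her own genotypes and scans each. She averages the proportion of selected windows without a causal variant, letting empty selections contribute zero. That average tells her whether the target deserves to be quoted.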